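A tumour cell with little cytokeratin barely glows when stained with directly labelled antibodies against that protein. Since the same stain lights up cytokeratin-rich cells, validation on a bright cell line conceals how many dim cells a blood count misses.

The inhibitor PR-957 is used to estimate the activity of one proteasome subunit. A dose just sufficient for a sensitive proteasome subtype leaves another partly active, possibly through a neighbouring subunit's influence, so the estimate runs low. Each assay passes validation on its easiest subject.

**Worked case**

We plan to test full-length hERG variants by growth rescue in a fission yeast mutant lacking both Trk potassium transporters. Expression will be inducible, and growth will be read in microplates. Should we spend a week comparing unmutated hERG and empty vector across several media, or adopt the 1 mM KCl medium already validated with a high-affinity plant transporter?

Here too, validation rests on a strong responder. Because thresholds differ, such a test can turn "less" into "none". The transporter corresponds to the bright cell, and hERG possibly to the dim one, so working variants might all be scored as dead.

Spend the week. In uptake-deficient budding yeast, hERG can rescue at about 5–10 mM KCl but fail at 1 mM or less. Findings vary between laboratories, and for fission yeast this is only a suspicion.

Grow both controls from 0 to 100 mM KCl, with close spacing between 2 and 20 mM. Look for reproducible rescue just below the concentration at which empty vector starts to grow. If that window exists, score variants there alongside a known inactive allele, and confirm that all strains grow similarly at 100 mM.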